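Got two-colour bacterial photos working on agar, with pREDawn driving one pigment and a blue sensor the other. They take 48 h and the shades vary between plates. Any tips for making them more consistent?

I'd standardise the lawn first, since cell density and agar depth strongly affect shade. Start from a fresh colony, grow the culture in the dark, and embed cells at a fixed OD in a thin overlay rather than spreading them. Try a final OD600 of about 0.05 in 0.7% agar cooled to 42 to 45 °C. Pour measured volumes on a level bench, such as 20 mL of base and 4 mL of overlay per 90 mm plate, using one batch of medium with both antibiotics and any substrates added fresh.

Next, fix the exposure. Mark the plate position, measure both colours there, and check the agar temperature with the lights on, because a few degrees changes pigment yield. Put the mask against the plate and keep condensation out of the light path. Expose one test plate to a grid of red and blue levels, which also reveals any activation of pREDawn by blue. Pick your shades from that grid and block stray red light, since the cI repressor that pREDawn makes when red is off may weaken the blue-driven pigment too. Saturated colours will repeat best, so use halftone dots for intermediate shades.

Two days is reasonable for pigments. A two- to fourfold denser inoculum may shorten that, though it can cost contrast.

Finally, put dark, red, blue and combined patches along each image's edge, and stop when they match your best plate. Photograph straight away with fixed lighting and white balance, since colour can keep developing in the fridge.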